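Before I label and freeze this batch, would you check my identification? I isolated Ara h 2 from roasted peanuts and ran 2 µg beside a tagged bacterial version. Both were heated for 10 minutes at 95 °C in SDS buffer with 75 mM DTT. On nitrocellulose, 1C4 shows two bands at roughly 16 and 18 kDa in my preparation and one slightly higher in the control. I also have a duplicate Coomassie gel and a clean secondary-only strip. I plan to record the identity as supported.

Your reading is sound, and you can finish in the ordinary way. Trouble with 1C4 arises when natural Ara h 2 from roasted peanuts is run without reductant, often because someone trusts an ELISA result or wants to preserve the disulfides. The natural lane can then be empty while a recombinant control looks perfectly healthy. Your samples were both heated with 75 mM DTT, so that concern does not apply, and you have no need to repeat the experiment in another buffer.

1. Confirm the apparent sizes against the ladder on the membrane. Two bands in the 16–18 kDa region are what the natural isoforms should give, and the tag accounts for the control running a little higher.
2. Compare the membrane with the Coomassie gel. The antibody-reactive pair should correspond to the main stained bands. Note any additional stained species, because a monoclonal blot says little about contaminants.
3. File the secondary-only strip with the images. Its lack of signal shows that your bands depend on the primary antibody.
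4. Write down the load, the buffer composition, the heating step, and the antibody lots and dilutions. Include the DTT concentration so that whoever tests the next batch prepares it as you did.
5. State that the preparation contains a 1C4-reactive doublet of the expected size under reducing conditions, supporting its identity as Ara h 2.
6. Measure the concentration with your usual protein assay. How dark the natural bands look beside the recombinant is not a reliable measure of their relative amounts.
7. Divide the batch into aliquots, label them with the source, date and concentration, and freeze them as planned.

Keep the claim to identity, since a denaturing blot does not assess the folding of the material in your tubes. For that claim, the work you have already done is appropriate.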